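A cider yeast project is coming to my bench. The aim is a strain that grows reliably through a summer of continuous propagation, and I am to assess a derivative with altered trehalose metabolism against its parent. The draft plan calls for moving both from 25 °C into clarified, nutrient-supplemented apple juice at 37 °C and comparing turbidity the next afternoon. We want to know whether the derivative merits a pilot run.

The process lasts all summer, yet the draft examines only the first hot day. I know of a case in which that mismatch hides a benefit. When CEN.PK-derived Saccharomyces cerevisiae grows in YPD at 40 °C, exchanging its ERG1 for that of Kluyveromyces marxianus makes no detectable difference to 24-hour density for two daily passages, and then gives a lead from the third through the seventh. My background, modification, medium and temperature all differ, so a delay here is only a possibility. I'll start with serial passaging and let the daily readings show when growth settles.

First I'll confirm that 37 °C slows the parent while still letting it grow. Then I'll start five cultures per strain, each from its own colony, at OD600 0.1 in 20 mL of juice. Every 24 hours I'll measure them and reseed at 0.1, staying at 37 °C. If a flask read 4.0, that would mean 0.5 mL of culture plus 19.5 mL of fresh juice. Each passage gets a two-sided Welch's t-test.

Even a tie on day three won't end the series. I'll complete about seven passages and recommend the pilot run if the derivative holds a lead once densities are stable.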